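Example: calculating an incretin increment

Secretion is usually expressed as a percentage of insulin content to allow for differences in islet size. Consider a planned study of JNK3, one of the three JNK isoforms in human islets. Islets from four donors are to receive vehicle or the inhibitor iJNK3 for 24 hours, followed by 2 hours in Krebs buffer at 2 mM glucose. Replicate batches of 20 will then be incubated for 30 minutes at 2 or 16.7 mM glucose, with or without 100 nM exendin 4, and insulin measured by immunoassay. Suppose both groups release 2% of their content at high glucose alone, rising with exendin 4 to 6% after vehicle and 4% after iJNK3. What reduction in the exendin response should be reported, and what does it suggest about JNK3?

I take the exendin response to be the secretion added above high glucose alone. With vehicle, that is 6% minus 2%, or 4 percentage points of content. With iJNK3, it is 4% minus 2%, or 2 points, so the increment is halved. Total secretion with exendin falls by only a third, but that figure includes the glucose response, which hasn't changed.

I should consider the denominator, since 24 hours of inhibitor could alter insulin content. For the absolute increments to be equal, content would have to double, and absolute secretion at high glucose alone would have to double with it. That seems unlikely in a day. Exendin's stimulation also falls from threefold to twofold, a comparison in which content cancels, so normalisation can't explain away the effect. The measured contents will show any shift directly.

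I also wonder whether the inhibitor acts only through JNK3, since JNK1 and JNK2 are present and have similar ATP pockets. Nothing given indicates a loss of selectivity, and preserved secretion at high glucose argues against general toxicity or a broad block of exocytosis. Still, one compound supports an isoform assignment without proving it. That affects how firmly I word the interpretation, while leaving the calculation intact.

I would report that iJNK3 reduced the exendin 4 increment by 50%, from 4 to 2 percentage points of insulin content per 30 minutes, with no change in secretion at 16.7 mM glucose alone. This suggests that JNK3 activity is needed for full GLP-1 receptor potentiation of insulin secretion in human islets. Given the 24-hour treatment, it could act by maintaining the receptor or its signalling machinery, or by taking part in the acute response.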